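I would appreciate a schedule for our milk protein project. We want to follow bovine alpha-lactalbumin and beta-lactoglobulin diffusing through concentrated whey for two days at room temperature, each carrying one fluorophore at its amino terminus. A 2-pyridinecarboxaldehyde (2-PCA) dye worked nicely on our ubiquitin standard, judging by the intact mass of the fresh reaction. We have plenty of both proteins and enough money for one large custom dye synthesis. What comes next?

Compare a handful of inexpensive reagents on both milk proteins before commissioning the dye. Success with ubiquitin says little about their conversion, attachment sites or label retention.

On day one, give separate 50 µM aliquots 100 equivalents of each candidate, including two distinct 2-PCAs, a triazolecarbaldehyde and an oxazoline. Incubate in phosphate at pH 7.5 and 37 °C for 23 hours.

On days two and three, measure intact masses before and after a 24-hour dialysis at 4 °C. Surviving double labels cast doubt on the single-label peak too, since even 2-PCAs can bind lastingly beyond the terminus and lysines. The frequency of this is unknown. Reject such candidates or establish the site by digestion and tandem mass spectrometry.

Over the following week, monitor retention under dialysis, both refrigerated and at room temperature. Because whey offers competing termini, also challenge aliquots with 1,000 equivalents of a dipeptide.

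Finally, select for correctly located single label remaining after storage plus two working days. Verify with a little dye conjugate, and split the order if the proteins need different chemistries.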